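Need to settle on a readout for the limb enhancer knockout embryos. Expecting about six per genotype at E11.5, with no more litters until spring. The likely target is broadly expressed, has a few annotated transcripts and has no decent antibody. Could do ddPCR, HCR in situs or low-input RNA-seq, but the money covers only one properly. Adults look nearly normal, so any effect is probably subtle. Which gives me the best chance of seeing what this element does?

I'd choose HCR. A limb enhancer usually drives expression in only part of the bud, and a broadly expressed target will mask that loss in a homogenate. Halving expression in a domain that supplies a tenth of the transcript changes the total by just 5%, which six embryos per genotype are unlikely to reveal by ddPCR or RNA-seq.

Use about 20 probe pairs against exons shared by all the transcripts. Give a second channel to a marker of the region where the enhancer is active, so you can define the area independently of the target. I'd spend the third on an alternative exon or extended 3′UTR, if there is enough unique sequence, because shared probes would miss a switch between transcripts. Otherwise, use intronic probes to measure nascent transcription. Some enhancers favour cleavage at a proximal poly(A) site with little change in total mRNA. That is a long shot in limb, but if the target has alternative 3′UTRs, check for a higher ratio of extended to shared signal in the knockouts.

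Fix overnight in 4% paraformaldehyde at 4°C, dehydrate into methanol and store at minus 20°C, genotyping from yolk sacs. Work out permeabilisation and clearing on spare wild types first. Match embryos to within about two somites, process the genotypes together and take confocal stacks at identical, unsaturated settings. Measure blind, normalise to a region where the enhancer is inactive, and count each embryo as one replicate.

RNA-seq becomes the better choice if the enhancer is active across most of the bud, if you seriously doubt the target, or if you already suspect altered transcript usage. ddPCR wins only when you are confident of the target and can dissect the active domain reproducibly.

Before fixing, remove the limb buds from one side of each embryo and snap-freeze them individually, keeping forelimbs and hindlimbs separate. That costs almost nothing, and if HCR shows no difference, you will have matched material for sequencing when money allows, without waiting for spring.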